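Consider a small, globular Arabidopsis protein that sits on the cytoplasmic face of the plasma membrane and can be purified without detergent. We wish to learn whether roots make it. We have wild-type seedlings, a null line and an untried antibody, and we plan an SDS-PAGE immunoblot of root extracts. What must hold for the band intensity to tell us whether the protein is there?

Within the linear range, write the intensity as I = B + kAf. Here B is background, A is the amount of target loaded, k is detection sensitivity, and f is the fraction that reaches the blot in recognisable form after sample preparation.

The null line supplies B, leaving the specific signal S = kAf. Reading S = 0 as A = 0 therefore assumes that f is appreciable.

Boiling can violate that assumption. Native Helicobacter pylori ComFC, also small, globular and membrane-associated, is detected by one antibody in unboiled extract and lost on boiling. Whether the root protein behaves likewise has to be measured.

Splitting one extract holds A constant, and sharing a blot holds k constant. Hence S(boiled)/S(unboiled) = f(boiled)/f(unboiled), which measures the effect of heat without identifying its mechanism.

So extract both lines cold with protease inhibitors, add sample buffer, boil half of each, and promptly load equal amounts. Two undetectable signals leave the question open, and call for a detection limit from folded, purified protein spiked into unboiled extract. Otherwise, omit boiling if it lowers S, and keep it if it does not.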